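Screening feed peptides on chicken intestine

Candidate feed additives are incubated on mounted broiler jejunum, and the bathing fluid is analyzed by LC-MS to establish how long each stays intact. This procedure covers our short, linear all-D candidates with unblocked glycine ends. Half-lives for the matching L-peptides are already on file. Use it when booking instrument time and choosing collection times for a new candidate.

The parent signal falls as brush-border enzymes remove terminal glycines, which stay achiral in an all-D chain.

1. Set the provisional half-life, h, at twice the filed L value, because nearby D-residues give incomplete protection.

2. Choose standards using survival = 2^(−t/h), since assuming stability can overstate late concentrations severalfold.

3. Monitor single-end and double-end losses, because a different fragment may now predominate.

4. Measure several points within two predicted half-lives and revise h, because the evidence is sparse, laboratories report mixed outcomes, and chicken tissue may behave differently.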